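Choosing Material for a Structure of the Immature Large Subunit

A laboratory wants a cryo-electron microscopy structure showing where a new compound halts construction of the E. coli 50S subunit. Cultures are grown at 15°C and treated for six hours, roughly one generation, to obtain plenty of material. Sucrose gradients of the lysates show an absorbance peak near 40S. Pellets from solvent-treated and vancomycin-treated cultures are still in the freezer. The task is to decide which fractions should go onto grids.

Pooling the 40S fractions now could yield a fine structure of a damaged ribosome. A generation in vancomycin at twice its minimum inhibitory concentration (MIC) and 15°C can itself produce a particle near 40S, although that drug attacks the cell wall. Expect the frozen vancomycin sample to show a feature midway between 30S and 50S, just where true precursors run. Lysis is the suspected cause, but the evidence is limited and may not extend to other conditions. Qualify the material first.

1. Determine MICs and doubling time at 15°C. Carry solvent, vancomycin and chloramphenicol through every harvest. Translation inhibitors create abnormal particles too, probably by restricting ribosomal protein supply.

2. In a pilot culture, add [14C]-uridine with each drug. Read radioactivity and A260 across gradients at about 1%, 15% and 100% of a doubling. This step matters most, because blocked assembly can show within minutes, whereas a peak confined to the last harvest may be damage.

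3. Follow turbidity and released RNA. If cells lyse or the vancomycin peak emerges, use an earlier harvest, even at the cost of yield.

4. Assign the peak to a subunit from absolute 16S and 23S amounts. Calculate immature/total 5′ ends by primer extension and compare with the same solvent fractions, since normal free subunits also contain unprocessed RNA.

5. Quantify proteins by mass spectrometry against 15N-labeled ribosomes. Degradation can also remove late-binding proteins, so seek assembly factors such as DeaD.

6. Remove the drug, add a 1000-fold excess of unlabeled uridine, and allow about three hours for label to reach mature particles. Chase the solvent culture too, because incorporation can continue for about half an hour.

7. Before describing the block as direct, verify that bulk translation, cell-free translation and ribosomal protein synthesis persist above the MIC.

Make grids from a matching unlabeled preparation of a particle that forms early, has precursor composition and can mature.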